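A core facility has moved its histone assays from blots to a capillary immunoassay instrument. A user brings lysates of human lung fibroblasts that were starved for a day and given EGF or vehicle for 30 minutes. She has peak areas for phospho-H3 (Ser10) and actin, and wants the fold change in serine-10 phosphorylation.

A peak's area reflects bound antibody. Let P be tails phosphorylated at serine 10 alone, and D those also dimethylated at lysine 9. Then area is proportional to P + fD, where f is the antibody's tolerance of K9me2. For many H3S10ph antibodies, f is nearly zero on any instrument.

In starved fibroblasts, D is roughly three times P and carries the detectable EGF response. The change in area, proportional to ΔP + fΔD, can therefore vanish while phosphorylation rises.

It follows that D needs its own probe. Choose an H3K9me2S10ph antibody that binds only its target among unmodified, K9me2, S10ph and doubly modified peptides. Run it beside conventional H3S10ph and total H3, each within its linear range. For each mark, calculate:

Fold change = (area/actin) ÷ mean vehicle (area/actin).

Antibodies have different proportionality constants, so never add their signals. Mitosis also contributes to D, so cell cycle profiles must match.

Findings differ between laboratories. Check yours by testing whether two hours of pretreatment with the MSK inhibitor SB747651A at 5 µM prevents the rise.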